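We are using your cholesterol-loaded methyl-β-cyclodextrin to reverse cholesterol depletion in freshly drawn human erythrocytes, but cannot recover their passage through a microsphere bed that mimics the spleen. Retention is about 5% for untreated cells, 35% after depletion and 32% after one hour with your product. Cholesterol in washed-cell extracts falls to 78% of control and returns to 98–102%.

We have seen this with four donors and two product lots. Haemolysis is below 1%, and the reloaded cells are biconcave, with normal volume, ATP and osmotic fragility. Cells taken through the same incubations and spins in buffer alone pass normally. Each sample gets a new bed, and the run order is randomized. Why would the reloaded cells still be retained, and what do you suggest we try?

Our best bet is that cholesterol has returned but its organization has not. Depletion abolishes cholesterol-enriched domains at the cell rim, which may help it bend, and these can stay missing after content and osmotic fragility recover.

Their causal role is unproven, so check first. Label live untreated, depleted and reloaded cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, and count rim and central domains separately by confocal microscopy. Reloading is complete only when number and position match untreated cells.

Methyl-β-cyclodextrin (MβCD) also extracts some phospholipid, and depletion may alter the membrane skeleton. Your results argue against dehydration or substantial area loss, but would miss a stiffer membrane.

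The most useful control is empty MβCD mixed with loaded complex, titrated to leave cholesterol unchanged at your usual total cyclodextrin concentration. If these cells are retained, suspect cyclodextrin exposure itself, and use a lower dose, shorter incubation or higher haematocrit. If they pass, suspect a lasting effect of cholesterol loss, so deplete to about 90%, reload immediately and allow two to four hours at 37 °C with glucose and 0.5% albumin. Image again, since rim domains may not return. Include complex alone to check whether loading causes retention.

Next, the cells may be sticky. Check for aggregates and annexin V binding, and try a bed of larger beads, where retention would indicate adhesion or clumping. If so, try calcium-free treatment buffers and albumin washes.

Finally, adherent cholesterol crystals could exaggerate recovery in your extracts. Filter fresh complex at 0.22 µm, wash the cells three times and measure phospholipid alongside cholesterol, both per cell.

If retention persists, compare upstream and downstream cells by ektacytometry, and try depleting with phosphatidylcholine liposomes, which is slower but avoids cyclodextrin at that step.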